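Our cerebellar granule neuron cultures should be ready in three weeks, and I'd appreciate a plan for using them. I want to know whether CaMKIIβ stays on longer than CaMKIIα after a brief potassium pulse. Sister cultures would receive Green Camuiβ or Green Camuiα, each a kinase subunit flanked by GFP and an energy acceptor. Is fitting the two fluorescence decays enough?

First find out what size the β sensor is in your neurons. In cleared HEK293 lysate, a large portion runs smaller than the full complex, unlike the full-size α sensor. Should that carry over to granule cells, your decays could partly reflect missing neighbours, since adjacent subunits sustain each other's activity.

Set aside cultures for the β sensor, β bearing only GFP, and GFP-tagged α as a full-size marker. Run cleared extracts through a Superose 6 size-exclusion column with fluorescence detection, where smaller species emerge later. Probe a denaturing blot of supernatants and pellets for GFP, and resolve any cleavage before reading the traces.

If protein mostly pellets, or both β constructs lag, revise the extraction and examine untagged β by antibody. If only an intact sensor lags, try moving its tags and rerun it.

"Do we know why the β version comes out small?"

The cause isn't settled. Tag interference, cleavage and β's own behaviour in that preparation are all possibilities. Spend your first cultures on these checks, then calibrate and image once both β constructs are intact and full size.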